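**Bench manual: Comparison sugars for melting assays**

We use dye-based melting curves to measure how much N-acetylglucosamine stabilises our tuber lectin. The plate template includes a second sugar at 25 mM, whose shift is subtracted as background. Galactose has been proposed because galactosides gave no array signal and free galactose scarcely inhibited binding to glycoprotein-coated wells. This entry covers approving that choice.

1. **Treat galactose as untested.** A separate site that buries the anomeric hydroxyl excludes array-linked sugars and leaves glycoprotein binding untouched. Galactose might therefore rival N-acetylglucosamine in affinity. How often this occurs is not established.
2. **Titrate both free sugars and several alternatives by isothermal calorimetry.** This is the essential step, because it needs no tether or competitor. Try 50 µM lectin with twenty 2 µL additions of 20–50 mM buffer-matched sugar. Subtract dilution heats and finish severalfold beyond the dissociation constant, Kd.
3. **Rerun featureless titrations warmer or cooler.** Real binding can give almost no heat at one temperature.
4. **Approve only a sugar that leaves its sites nearly empty.** Occupancy on our plates is 25/(Kd + 25), with Kd in mM, so even a Kd of 100 mM fills one fifth. Subtracting a binder is likely to hide genuine stabilisation.
5. **Without calorimetry, postpone subtraction.** First compare dilution series of several dissimilar sugars with buffer-only wells, so that no single sugar defines the background. Record their affinities as unmeasured.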